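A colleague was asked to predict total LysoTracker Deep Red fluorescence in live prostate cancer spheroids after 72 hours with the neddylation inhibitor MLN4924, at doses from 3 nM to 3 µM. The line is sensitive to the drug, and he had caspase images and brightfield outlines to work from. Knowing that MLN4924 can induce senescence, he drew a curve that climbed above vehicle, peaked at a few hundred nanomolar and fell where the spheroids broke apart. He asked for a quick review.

The curve should be redrawn to descend from the vehicle level with no peak. The sketch treats the total as lysosomal content per cell, but Deep Red collects in the living outer layers of a spheroid, and its total follows the amount of viable tissue. Over three days, arrest raises mean intensity only slightly, while the controls keep growing. The smaller, arrested spheroids therefore hold less dye overall.

The decline also belongs at lower doses. Growth slows before cells die in large numbers, so place the midpoint roughly two- to fourfold below those for caspase activation and loss of shape. In a sensitive line, that can mean tens of nanomolar, with most of the signal already gone at his proposed peak. Use one sigmoid unless arrest and killing are well separated, in which case draw two downward steps.

To check, he should normalize the measured totals to vehicle and assay ATP in the same wells, expecting EC50 values within about twofold. The evidence is limited to short treatments in few lines, and longer exposures could allow senescence to matter more.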